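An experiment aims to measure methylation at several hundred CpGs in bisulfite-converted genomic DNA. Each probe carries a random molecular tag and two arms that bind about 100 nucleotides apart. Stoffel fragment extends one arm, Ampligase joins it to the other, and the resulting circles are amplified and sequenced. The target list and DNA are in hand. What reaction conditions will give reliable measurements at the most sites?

A probe in this design can become a circle without copying its target. Usable yield therefore depends on correct circles as a share of all products, including empty and chimeric ones. Polymerase Km describes synthesis speed, which does not determine that share. More dNTP can actually lower it, possibly through ligation-arm displacement or extension of misbound probes, though neither explanation is established.

Next, consider how little nucleotide is needed:

Maximum demand = genome copies × targets × gap length.

For 100 ng of human DNA, 30,000 × 500 × 100 gives 1.5 billion nucleotides, or 2.5 fmol. A 25 µL reaction at 5 nM holds 125 fmol. Supply is ample, which permits a dilute, long fill.

1. Design arms of about 28 nucleotides with low GC content and few CpGs. Replace CpG-dense targets where possible.
2. Combine 100 ng of DNA with 25 pM of each probe. Denature, then hybridize for an hour each at 54 and 50 °C.
3. Add preheated mix to reach 25 µL containing 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The enzyme and additive amounts are workable but unoptimized.
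4. Hold at 50 °C for 16 hours. Shorter or hotter fills tend to lose inserts.
5. Because evidence is thin and mixed across laboratories, test the full panel at 5, 50 and 500 nM, each at 50 and 53 °C.
6. Sequence these libraries, since empty circles also raise concentration. Classify reads as insert-containing, empty (under five bases between arms) or unrelated, and check for arms from different probes.
7. Among conditions with high insert fractions, select the broadest target coverage.
8. Collapse reads by tag and verify methylation independently.

Probes capture unevenly, so expect only about half to reach 20 reads. If every marker is essential or DNA is scarce, consider multiplex amplicons. Titrate afresh for other enzymes, gaps or unconverted DNA.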